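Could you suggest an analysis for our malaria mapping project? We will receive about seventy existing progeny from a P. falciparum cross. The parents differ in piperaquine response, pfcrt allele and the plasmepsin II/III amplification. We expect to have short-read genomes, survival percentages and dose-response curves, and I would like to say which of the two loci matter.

Plan around each offspring's own plasmepsin copy number. Offspring often inherit the amplified parent's neighboring markers with fewer copies, sometimes just one. A scan can detect pfcrt and overlook the array, although extra copies further reduce sensitivity in a piperaquine-resistant pfcrt background.

First, divide read depth across the repeat unit by depth in the single-copy flanks for everything you phenotype. Plot those estimates by flanking haplotype to see how much dosage contrast the markers retain.

Next, make a table of copies against pfcrt genotype, noting any nearly empty cells. Within each genotype, fit drug response against copies and obtain a slope and confidence interval. Do this separately for survival and for the dose-response readout, since the background showing an association differs between assays.

Run your genome scan as well. If the array has no peak, blame the markers only if copies fit clearly better under the same model and clear the same genome-wide threshold. Whichever way that comparison goes, base your statement about plasmepsin dosage on the slopes within pfcrt genotypes.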